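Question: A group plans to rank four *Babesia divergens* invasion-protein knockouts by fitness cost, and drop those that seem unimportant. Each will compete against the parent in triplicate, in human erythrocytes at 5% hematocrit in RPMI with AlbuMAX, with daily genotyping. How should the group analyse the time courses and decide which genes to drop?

Model answer: Candidates are to be discarded after testing in just one environment. Because mutations can respond differently to a change of conditions, neither their costs nor their order need carry over.

Here the ranking would be specific to AlbuMAX. In the related parasite *Plasmodium falciparum*, limited evidence indicates that this supplement nearly conceals a cost of losing the ligand EBA-140 that is large in human serum. The cause is unknown, so for *Babesia* this is grounds for checking whether an important gene might rank last.

The analysis therefore needs parallel competitions in 0.5% AlbuMAX and 10% compatible human serum, with matched cells and each line pre-adapted separately for two cycles. For knockout fraction p, regress ln[p/(1−p)] on time in each well, take the negative slope as the cost, and test the time-by-medium interaction. Drop a gene only if its confidence intervals exclude a meaningful cost in both media.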